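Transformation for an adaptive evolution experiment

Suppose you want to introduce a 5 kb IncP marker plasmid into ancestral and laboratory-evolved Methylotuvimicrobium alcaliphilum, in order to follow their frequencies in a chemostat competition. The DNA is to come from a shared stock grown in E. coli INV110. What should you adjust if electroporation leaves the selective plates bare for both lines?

Most people first raise the voltage or add more DNA, but the producing host deserves attention before either. INV110 lacks Dam and Dcm, which makes it a doubtful source. A plasmid that transforms M. alcaliphilum when isolated from TOP10F yields nothing when isolated from GM272 or from Dcm⁻ C2523, seemingly for want of methylation. Good yields are only tens of colonies per microgram, so a moderate loss can empty a plate.

Retransform the stock into TOP10F and purify it afresh. Wash the recipients in autoclaved Milli-Q water, deliver 1 µg at 1.8 kV in a 1 mm cuvette, and leave 12 hours for recovery. This procedure works in both wild-type and evolved cells.

To see whether the source matters for your own plasmid and lines, pulse 1 µg of the old and new preparations side by side in three rounds. Include cells without DNA and plate each sample completely. If TOP10F is dependably better, retire the INV110 stock and mark both competitors with the new preparation.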